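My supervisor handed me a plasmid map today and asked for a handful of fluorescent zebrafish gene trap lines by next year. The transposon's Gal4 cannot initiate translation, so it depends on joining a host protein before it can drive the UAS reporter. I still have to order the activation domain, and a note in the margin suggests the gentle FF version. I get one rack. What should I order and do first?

Gentle sounds attractive, but I will have only native amounts of a fusion protein. FF could be too faint to give me a single line, while VP16 fusions have shown no obvious toxicity. So I am ordering Gal4-VP16.

The evidence is narrow, so FF can have a chance in embryos. I will inject about 25 pg of each construct, with or without 25 pg of transposase mRNA, and compare them on day three at one exposure. Those lacking transposase should stay dark. If FF looks fainter, it gets no rack space.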